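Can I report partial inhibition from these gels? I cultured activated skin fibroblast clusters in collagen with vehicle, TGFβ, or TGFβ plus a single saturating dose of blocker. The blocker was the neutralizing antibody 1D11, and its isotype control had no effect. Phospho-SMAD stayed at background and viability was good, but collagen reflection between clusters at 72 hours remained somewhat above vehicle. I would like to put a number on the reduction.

Dismissing the remainder as a drug artifact would misread your experiment. That concern arises with high doses of receptor kinase inhibitors such as LY2109761, which can drive remodeling through MEK–ERK despite silent SMAD and healthy cells. You used an antibody that binds TGFβ outside the cell, so that cause is absent.

Go ahead with your saturating dose. Calculate (T − D)/(T − C), where T is TGFβ alone, D is TGFβ plus antibody, and C is vehicle. Report partial inhibition, with the isotype control and the variation between independent experiments.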